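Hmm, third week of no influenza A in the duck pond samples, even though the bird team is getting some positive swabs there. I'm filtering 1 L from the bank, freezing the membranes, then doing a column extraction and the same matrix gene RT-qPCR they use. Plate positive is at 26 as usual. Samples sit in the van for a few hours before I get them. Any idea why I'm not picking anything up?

My best bet is that your filter isn't catching the virus. Influenza is about 100 nm across, so free particles largely pass through ordinary 0.22 or 0.45 µm membranes unless conditions favour adsorption. Your plate positive only shows that the PCR works. In order, I'd consider these causes:

1. Capture or release is poor. Use a 0.45 µm mixed cellulose ester membrane and add magnesium chloride to 25 mM before filtering. Bead beat the membrane directly in lysis buffer, since a brief soak can leave much behind. Avoid acidification protocols designed for enteric viruses, and extract any prefilter too.
2. Pond humics are inhibiting the reaction. Use a kit with inhibitor removal, such as RNeasy PowerWater, and run extracts neat and at 1:10.
3. There is little virus where you sample. A few shedding ducks are easily diluted below detection, so pool several grabs from where they feed and rest, and collect the top centimetre of sediment.
4. Warm transport is costing you signal. A few hours is unlikely to erase it alone, but put a cooler with ice in the van, filter the same day and freeze membranes at −80 °C.

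Start with the extracts you already have. Add equal amounts of positive control RNA to pond extract and to clean water. A delay of more than about two cycles in the extract means inhibition. If that persists after cleanup, try T4 gene 32 protein at 25 ng/µL with non-acetylated BSA at 400 ng/µL (final concentrations) in your one-step mix. It probably helps reverse transcription, where BSA alone may do little. It doesn't work in every lab, so repeat the spike test with and without the proteins.

Next, spike inactivated whole influenza virus into a litre of pond water before filtering, and the same amount onto a used membrane before extraction. Compare both with a direct extraction of the spike. If only the water spike is lost, capture is failing. If both are lost without inhibition, it's extraction. If both recover reasonably, move your sampling.

If recovery stays below a few percent, switch to ultrafiltration or overnight precipitation with 10% PEG 8000 and 0.3 M sodium chloride. Fresh droppings make a useful fallback. Handle everything under the bird team's avian influenza precautions.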